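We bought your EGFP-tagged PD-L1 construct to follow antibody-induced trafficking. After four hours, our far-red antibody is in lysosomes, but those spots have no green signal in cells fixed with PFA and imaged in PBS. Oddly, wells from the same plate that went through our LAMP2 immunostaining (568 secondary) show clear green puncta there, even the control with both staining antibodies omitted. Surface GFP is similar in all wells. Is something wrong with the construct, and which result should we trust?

Nothing here suggests a faulty construct, and the wells that went through immunostaining are the better guide to where PD-L1 is. The likeliest explanation is that EGFP reaches the lysosomes but is quenched there. It loses half its fluorescence at about pH 6, and PFA followed by PBS does not reliably bring it back. The permeabilisation step in your staining can restore it, probably by letting these compartments equilibrate with the neutral buffer, although that mechanism is unproven.

Your control without staining antibodies rules out bleed-through from the 568 secondary and antibody cross-reactivity. The unchanged surface signal also fits, since that GFP is at neutral pH either way.

To confirm this and set up your next run:

1. Image a well that has only been fixed, add your usual permeabilisation buffer for its usual time or 0.1% Triton X-100 in PBS at pH 7.4 for 10 minutes, and reimage the same field with identical settings. Green should appear in the far-red spots.
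2. Put untransfected cells through the same antibody treatment and processing to exclude lysosomal autofluorescence.
3. Permeabilise every well identically at neutral pH from now on, including time zero and isotype controls. If Triton weakens LAMP2 or your antibody signal, use 0.05 to 0.1% saponin throughout staining. To avoid detergent, try imaging in PBS with 50 mM ammonium chloride at pH 7.5 to 8.
4. If the result remains unclear, stain with anti-GFP, which detects the tag whether or not it fluoresces.

Green puncta show that the tag has arrived, but GFP resists lysosomal proteases and can outlast the PD-L1 attached to it. To measure degradation, run an anti-GFP blot and compare the full-length fusion with free GFP at about 27 kDa.

Expect acid quenching in live cells. For those experiments, a more acid-tolerant tag such as mCherry will stay visible in lysosomes.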